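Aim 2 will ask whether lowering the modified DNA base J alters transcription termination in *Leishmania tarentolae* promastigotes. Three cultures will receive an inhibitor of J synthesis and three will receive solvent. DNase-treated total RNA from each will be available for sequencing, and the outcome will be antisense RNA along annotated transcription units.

Every sample will yield two stranded libraries, one poly(A)-selected and one rRNA-depleted. In bloodstream *Trypanosoma brucei* Lister 427, only the former detects antisense peaks after J loss, and only the latter detects the widespread increase after histone H4v loss. Whether *Leishmania* behaves likewise is unsettled, but if so, one preparation could overlook a response.

We will calculate treated-to-control ratios of antisense reads per million, per preparation, in 5 kb windows. Profiles differing beyond replicate variation will commit us to both. If they show matching changes, we will follow that effect with one.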